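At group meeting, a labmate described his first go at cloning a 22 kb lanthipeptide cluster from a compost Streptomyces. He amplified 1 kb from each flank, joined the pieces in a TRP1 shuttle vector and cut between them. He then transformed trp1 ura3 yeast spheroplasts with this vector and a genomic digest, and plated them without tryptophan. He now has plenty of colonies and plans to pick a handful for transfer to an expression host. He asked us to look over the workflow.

Selecting only for the backbone is a standard approach, but it rewards any circular plasmid, including one closed by end joining. Most of his colonies are likely to be empty, and a handful could easily contain no cluster. Moving to 50 bp hooks inside a URA3 cassette would suppress that background at the risk of capturing nothing.

His arms are worth keeping, provided they lie within one restriction fragment and preserve the terminal genes' promoters. Between them he should insert pADH1, a short linker bearing a unique PmeI site, and URA3. The cassette's limit of roughly 130 bp governs only that linker, so the arms can remain full length.

He should then repeat the transformation using 0.1–0.2 µg of PmeI-cut vector and 2–4 µg of digest, adding 1 mg/ml 5-FOA to the dropout medium. A resealed plasmid now kills its host, but recombination through both arms swaps the cassette for the cluster.

Success rates are not well established, so every candidate needs PCR at each end and midway, plus a restriction pattern. If empties persist, he should confirm that the uncut construct makes yeast sensitive to 5-FOA.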